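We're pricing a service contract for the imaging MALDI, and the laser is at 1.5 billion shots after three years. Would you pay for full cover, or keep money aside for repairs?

I'd lean towards full cover if the instrument runs most days and people depend on it, provided the laser is included. Imaging uses shots quickly, and the laser is one of your likeliest big bills.

Whether 1.5 billion is old depends on the model, as rated lifetimes vary considerably. At your current rate you'll reach 3 billion in another three years, so ask the vendor for the expected life and installed replacement price. Check your logs too. If you've steadily needed more laser power for the same standard signal, even after source cleaning and detector checks, budget for replacement soon.

Then compare the contract price over three years with annual maintenance, one laser and one other major repair, such as a turbo pump or detector, including labour and travel. If the contract comes close, take it. Read the exclusions carefully, because lasers can be classed as consumables, capped by shot count or only covered pro rata.

Keeping money aside is better if the laser is excluded, you can tolerate several weeks of downtime, and your institution lets the reserve carry over between years. In that case I'd buy maintenance visits only and hold at least the price of a laser.

Before signing, get quotes with and without laser cover, a written response time, and the inspection cost for rejoining later.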